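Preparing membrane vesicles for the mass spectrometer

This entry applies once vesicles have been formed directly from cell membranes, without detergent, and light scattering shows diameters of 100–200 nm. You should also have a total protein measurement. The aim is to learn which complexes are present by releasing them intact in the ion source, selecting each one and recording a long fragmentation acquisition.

Include 5% (v/v) glycerol, although native MS preparations normally remove it.

1. Choose the supercharger by lipid content. Native membranes carry roughly 30–50 lipids per protein, so the strong agents used for liposomes, with up to 1,000, should be unnecessary.
2. Prepare about 300 μg/mL protein in 500 mM ammonium acetate with the glycerol. It aids release through mild supercharging and keeps aggregation-prone vesicles spraying.
3. Test against a glycerol-free sample at unchanged settings, because supporting evidence is limited. Look for lasting signal and more resolved complexes without collision-cell activation.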